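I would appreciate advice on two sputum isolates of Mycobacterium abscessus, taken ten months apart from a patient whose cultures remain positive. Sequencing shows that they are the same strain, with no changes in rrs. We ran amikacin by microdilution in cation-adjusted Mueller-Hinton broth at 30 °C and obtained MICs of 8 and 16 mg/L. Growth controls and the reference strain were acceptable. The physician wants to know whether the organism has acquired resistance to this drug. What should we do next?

The drug you tested is amikacin, and that makes the standard reading appropriate. Serial M. abscessus isolates need different handling when the question concerns durlobactam, because changes such as loss of the cell wall enzyme PonA1 can produce a large MIC rise on agar with little or none in broth. That finding gives no reason to distrust broth for an aminoglycoside. Amikacin acts on the ribosome, and its usual acquired high-level resistance, caused by *rrs* mutation, shows up plainly in microdilution.

Proceed with your normal reporting.

1. Confirm that the plates were read within your standard incubation window.
2. Treat the move from 8 to 16 mg/L as ordinary variation, since it is a single dilution.
3. Apply your current amikacin breakpoints. Both values are susceptible under CLSI criteria.
4. Tell the physician that there is no evidence of acquired amikacin resistance, and that the unchanged *rrs* sequence agrees.
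5. Test future isolates in the same way if cultures stay positive.

You do not need to add agar dilution for this pair.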